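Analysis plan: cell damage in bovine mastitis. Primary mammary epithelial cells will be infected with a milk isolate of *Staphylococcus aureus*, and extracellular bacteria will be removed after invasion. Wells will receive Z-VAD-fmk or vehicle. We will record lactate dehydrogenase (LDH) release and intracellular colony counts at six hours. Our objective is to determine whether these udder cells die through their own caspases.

Protection alone will not establish this. Z-VAD-fmk also inhibits purified staphopain A, a bacterial protease that promotes apoptosis-like epithelial death without altering early colony counts. Because its role in bovine cells is uncertain, we will compare wild-type, staphopain A-deficient and complemented strains, sampling until the mutant causes measurable lysis. For each, protection equals 1 − (drug LDH / vehicle LDH), after subtracting matched uninfected values. Protection retained in the mutant will indicate another target. Lost protection will fit either staphopain inhibition or downstream caspases, so any claim of caspase dependence will require caspase knockouts.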